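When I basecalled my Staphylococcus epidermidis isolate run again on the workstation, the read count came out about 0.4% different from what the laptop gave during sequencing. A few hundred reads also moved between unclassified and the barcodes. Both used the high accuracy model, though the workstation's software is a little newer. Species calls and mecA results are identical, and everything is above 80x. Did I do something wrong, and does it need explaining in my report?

No, you did nothing wrong. A 0.4% difference is ordinary between software versions. Newer releases can change how reads are split, scored and assigned to barcodes, and "high accuracy" may refer to a newer model version too. Different hardware also introduces tiny numerical differences. Reads near the quality or barcode threshold then fall on one side or the other, which accounts for the few hundred that moved.

With everything above 80x and identical species and mecA calls, there's nothing to investigate or rerun. To finish the report:

1. Use one set of basecalls throughout. I'd take the workstation's, as it's newer. Don't merge the two, because you'd count the same molecules twice.
2. Record the software version, full model name, barcoding kit and quality cutoff. The model name is usually in the FASTQ or BAM header.
3. Take all read counts and coverage figures from that set, and keep the POD5 files so that it can be regenerated.

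The difference needs no explanation, just a normal methods line such as "Reads were basecalled and demultiplexed with Dorado [version] using [model], retaining reads above Q[cutoff]." If you've already circulated the laptop's figures, add that the data were basecalled again with newer software, with no change to species identification or mecA results.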